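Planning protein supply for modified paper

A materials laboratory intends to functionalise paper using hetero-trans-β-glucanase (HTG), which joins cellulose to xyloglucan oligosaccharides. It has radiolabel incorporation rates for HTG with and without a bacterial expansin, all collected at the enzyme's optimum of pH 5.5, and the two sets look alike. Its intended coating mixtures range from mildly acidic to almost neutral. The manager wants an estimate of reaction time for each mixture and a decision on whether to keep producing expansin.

Both decisions require rates at the pH of use. Expansin may add almost nothing at HTG's optimum while helping markedly at 4.5 and moderately at 6–6.8. Extrapolating from 5.5 could therefore eliminate a useful protein. Obtain the missing rates as follows.

1. Plan triplicates with and without expansin at pH 4.5, 5.5, 6.0 and 6.8, adding any other intended working pH. Verify each in a scaled-up mock mixture.
2. Include untreated paper and paper pretreated with 6 M NaOH, on which HTG is much more active.
3. Use a pilot lasting up to 24 hours to select an enzyme dose and duration giving linear incorporation throughout.
4. Soak 20 mg of paper with 20 µL containing 0.4 µg expansin or matched buffer. Add 10 µL containing HTG, 1 kBq labelled oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). Incubate at 22°C.
5. Stop with formic acid. Wearing face protection and using alkali-resistant vessels, wash in 6 M NaOH for 12 hours at 20°C and one hour at 100°C. Rinse overnight in running water, dry and count.
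6. Subtract inactivated-enzyme blanks. For each pH, calculate v₊/v₋ and v₊ − v₋, where v₊ and v₋ are the rates with and without expansin.
7. At a responsive pH, confirm that stimulation rises across 0, 0.4 and 0.8 µg expansin, withstands 16.7 mg/mL BSA and disappears with soluble xyloglucan replacing cellulose. Expansin alone should form no product.

Within the linear range, estimate reaction time as target incorporation divided by the rate at the relevant pH. Keep expansin where the time saved justifies its cost, remembering that a large ratio can accompany a slow reaction. The underlying evidence covers just one unpurified protein pair in vitro, so assume no standard enhancement factor and confirm the estimates in the actual coating mixtures.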